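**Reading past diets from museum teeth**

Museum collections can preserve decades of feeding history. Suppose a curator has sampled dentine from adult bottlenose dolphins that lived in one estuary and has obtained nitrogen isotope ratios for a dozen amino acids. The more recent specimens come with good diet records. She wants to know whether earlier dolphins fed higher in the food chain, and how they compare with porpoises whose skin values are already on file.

Begin by testing the calculation on the teeth with diet records. The conventional glutamic acid–phenylalanine equation tends to read low in cetaceans because that gap grows less per trophic step than assumed. A candidate replacement uses proline δ15N:

**TP = 1 + (Pro − Phe − 3.1)/4.5**

This yields credible trophic positions for Norwegian killer whale skin, but evidence from other laboratories is mixed, and in dentine it may even reverse the order of diet groups. For each documented dolphin, average prey trophic positions by dietary share and add one. If the formula lands far from these expectations, set it aside.

If it passes, compare early and recent teeth from this population using the same constants. Absolute values are uncertain by roughly 1.5 levels, though much of that error is shared. Omit the porpoise comparison, since changing species and tissue can produce a false ranking.

Threonine can be informative in teeth but is no automatic fallback. Explore smaller shifts by clustering multi-amino-acid profiles, checking whether the documented specimens group by diet.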